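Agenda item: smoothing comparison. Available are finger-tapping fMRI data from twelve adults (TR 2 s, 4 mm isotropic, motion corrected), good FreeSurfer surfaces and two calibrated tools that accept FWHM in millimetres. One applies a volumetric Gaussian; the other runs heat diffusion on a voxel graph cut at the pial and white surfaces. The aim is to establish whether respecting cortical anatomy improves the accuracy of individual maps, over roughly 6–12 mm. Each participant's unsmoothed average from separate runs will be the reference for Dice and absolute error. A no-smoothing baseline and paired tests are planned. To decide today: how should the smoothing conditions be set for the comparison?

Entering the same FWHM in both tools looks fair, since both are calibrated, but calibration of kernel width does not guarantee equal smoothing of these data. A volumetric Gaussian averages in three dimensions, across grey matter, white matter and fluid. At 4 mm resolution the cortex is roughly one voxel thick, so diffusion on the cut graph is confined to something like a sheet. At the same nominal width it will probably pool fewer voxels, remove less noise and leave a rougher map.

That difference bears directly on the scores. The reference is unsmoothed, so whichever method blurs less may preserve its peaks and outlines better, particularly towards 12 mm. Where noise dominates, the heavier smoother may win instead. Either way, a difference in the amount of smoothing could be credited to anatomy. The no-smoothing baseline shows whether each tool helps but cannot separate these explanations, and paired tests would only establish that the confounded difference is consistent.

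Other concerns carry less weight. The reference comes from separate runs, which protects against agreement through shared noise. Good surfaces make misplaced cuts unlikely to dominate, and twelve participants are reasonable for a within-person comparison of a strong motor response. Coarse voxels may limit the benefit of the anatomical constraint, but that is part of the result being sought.

The question is how to give both methods the same amount of averaging. Estimating FWHM from the smoothed images would not guarantee it, because a disc and a ball of equal diameter still contain different numbers of voxels. The noise left behind is a more direct measure. For independent noise and weights that sum to one, the fraction of variance remaining equals the sum of the squared weights, whatever the kernel's shape. Two filters matched on that fraction average equally and differ in where they draw their values from, which is the comparison wanted. Whether the mismatch would actually decide the ranking cannot be known beforehand, but it could.

Set the graph method to 6, 8, 10 and 12 mm. For each participant, pass repeated white-noise volumes through both tools and find the Gaussian width that leaves the same median variance in grey matter at each setting, even if it falls below 6 mm. The match is approximate for spatially correlated noise, so confirm it against the real residual variance. Run the paired tests on these noise-matched conditions, alongside the unsmoothed baseline.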